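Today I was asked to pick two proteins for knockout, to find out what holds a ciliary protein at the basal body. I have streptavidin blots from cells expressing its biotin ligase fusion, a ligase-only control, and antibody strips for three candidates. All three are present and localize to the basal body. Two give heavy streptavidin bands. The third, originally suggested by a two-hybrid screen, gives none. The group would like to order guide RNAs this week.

The usual shortcut is to take the two darkest bands, but that treats all three candidates as equally easy to biotinylate. Signal is roughly the product of nearby amount, proximity and ability to take up the label. If the last is very low, I could discard the closest neighbor.

I will first look for evidence that any ligase fusion labels the third candidate well. Without that, its blank strip cannot exclude it. I will fuse the ligase to it, verify basal body localization, and align streptavidin and antibody strips alongside the control.

The telling pattern would be strong labeling of our ciliary protein with little on the new fusion or its untagged counterpart. That would indicate a nearby poor substrate, and I would keep it in contention. Good self-labeling would send me back to tag placement and abundance. No labeling in either direction would settle nothing.

I can order guides for all three now and choose after the swap. Whichever are close, only the knockouts will test whether they anchor anything.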